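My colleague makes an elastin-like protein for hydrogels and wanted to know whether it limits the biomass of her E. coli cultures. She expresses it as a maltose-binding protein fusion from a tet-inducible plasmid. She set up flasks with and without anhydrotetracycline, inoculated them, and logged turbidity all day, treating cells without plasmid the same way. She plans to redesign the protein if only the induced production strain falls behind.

That pattern would not justify a redesign. The vector itself can slow growth when inducer is there from the beginning, and cells lacking a plasmid give no warning. An empty vector on the same schedule would expose the problem, but its poor growth could obscure whatever the fusion does.

The important change is to let the flasks reach OD600 0.5 first. She should bring both production and empty-vector strains to that density in biological triplicate, then give half of each culture 0.2 µg/mL inducer and half solvent. Two hours later, log2(current OD / OD at dosing) gives the doublings. If induction removes more doublings from the production strain, the fusion is inhibitory. Outright arrest should show, though a subtle cost might not.

Because this density is not widely validated, she must see the empty vector growing alike in both halves. Failing that, she should weaken or postpone induction and recheck production. Before blaming the elastin-like portion, she should also substitute a small tag and look for filaments that skew turbidity.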